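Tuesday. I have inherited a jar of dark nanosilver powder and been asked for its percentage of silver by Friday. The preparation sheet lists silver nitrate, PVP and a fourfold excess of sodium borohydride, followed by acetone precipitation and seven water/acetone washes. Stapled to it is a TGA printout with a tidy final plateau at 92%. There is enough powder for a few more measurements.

Before I copy that number, where did the boron go? It became borate, which dissolves poorly once acetone is added. All seven washes could have dissolved it and dropped it straight back onto the pellet. It would not burn away either, so 92% is just the most silver I could have. Something like a fifth of the crystalline matter could be salt, though that figure is too weakly supported for me to subtract it.

What I need most is a nitric acid digest of a weighed sample, read for silver by atomic absorption. I will report silver found over powder taken. If that is below 92%, I will request boron and sodium too.

Meanwhile, I can run copper-source XRD from 5 to 90° 2θ and look for borate below 38°. If tincalconite appears, Rietveld weight fractions for silver (S) and salt (T) give me 0.92 × S / (S + 0.69T), where 0.69 allows for lost hydrate water. That is only a cross-check, since diffraction misses amorphous borate and can undercount silver.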